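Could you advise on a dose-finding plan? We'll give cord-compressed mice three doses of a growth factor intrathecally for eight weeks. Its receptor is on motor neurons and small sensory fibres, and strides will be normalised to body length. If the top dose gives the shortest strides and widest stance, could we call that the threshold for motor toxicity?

Body size would be most people's concern, but your normalisation addresses it.

My concern is that dose may change two things that feed one score, so that either can masquerade as the other. In calcium imaging, recording fewer neurons lowers estimates of how activity propagates, creating false differences between animals. Your hidden variable could be pain, given those sensory fibres, and you might abandon your most protective dose.

So no, not from gait alone. After compression, mice with better motor capacity can be hypersensitive and walk worse, probably through guarding. Run von Frey and tail flick tests at baseline and fortnightly, shams included. At the endpoint, measure swimming speed, which largely removes paw loading, and only then train on the rotarod, since earlier exercise might alter progression. Better performance with greater sensitivity would suggest guarding, while poorer performance on both would support motor toxicity.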